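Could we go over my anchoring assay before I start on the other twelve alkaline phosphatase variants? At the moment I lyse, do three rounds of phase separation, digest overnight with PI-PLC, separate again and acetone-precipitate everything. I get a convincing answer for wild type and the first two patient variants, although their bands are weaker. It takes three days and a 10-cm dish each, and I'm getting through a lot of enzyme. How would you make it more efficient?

I'd switch to PI-PLC release from intact cells and use the phosphatase's own activity as the readout. That takes an afternoon, with no phase separation or precipitation.

Grow each variant in a 24-well plate, wash with HEPES- or Tris-buffered saline (phosphate inhibits the assay), and incubate triplicate wells for an hour at 37°C in 200 µl, with or without about 0.2 U/ml PI-PLC. Titrate on wild type first to find the least enzyme you need. Spin the supernatants, lyse the cells in 1% Triton X-100, and assay both with p-nitrophenyl phosphate at pH 9.8 with 1 mM magnesium chloride. Calculate the percentage released and subtract the mock, which allows for differences in expression. Include empty vector, and check that your two finished variants give the same answer as before.

Patient variants may be inactive or retained inside the cell, so poor release alone doesn't mean they're unanchored. For inactive ones, blot the same fractions or measure loss of surface staining by flow cytometry. Save the conditioned medium too, since unanchored protein is often secreted.

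Keep Triton X-114 for variants that never reach the surface. One six-well plate well, one separation, a one- to two-hour digest of the diluted detergent phase and a final separation should usually do. If much of a variant stays aqueous without enzyme, aggregation may be hiding its anchor. Try denaturing that lysate in 3 M guanidine, diluting sixfold and separating, then dilute the detergent phase twelvefold so residual guanidine doesn't block PI-PLC, and read out by blot.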